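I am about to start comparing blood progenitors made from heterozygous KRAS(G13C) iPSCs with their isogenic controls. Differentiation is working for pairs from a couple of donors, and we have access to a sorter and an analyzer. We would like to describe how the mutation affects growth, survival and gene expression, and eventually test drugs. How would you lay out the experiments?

The usual approach is to expand everything in one rich cocktail and expect the mutant to win, but the cocktail can decide the winner. With only SCF and FLT3L, mutants enter S phase more and die less than controls. With IL-3 present, even alone, expect fewer mutants than controls.

1. Sort lineage-negative CD34+CD43+ cells and seed the same number of each genotype. Mutants make progenitors less efficiently, which would otherwise distort the growth comparison.

2. Culture for seven days without serum, testing cytokines individually and combined. If cells are scarce, prioritize SCF plus FLT3L, those two with IL-3, and the full SCF, TPO, FLT3L and IL-3 mixture.

3. Add counting beads at harvest. Cell number equals viable events × beads added / bead events. Divide mutant by control for each condition, and look for a drop below one on adding IL-3. No general effect size is established, so estimate yours from independent differentiations.

4. Assay EdU incorporation and death separately in both lean and rich media. Keep dying cells in your Annexin V/7-AAD and sub-G1 gates, and ask whether cycling and death account for the yields.

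5. Profile expression after culture, comparing within each donor. Freshly sorted genotypes look almost alike, and donor differences dominate clustering. Do not interpret higher BCL-xL as better population survival. You are sampling survivors, and mutants show it even while losing.

6. Match the medium to the job. Lean medium exposes the mutant advantage, although low viability may make screening too erratic. Rich medium suits screening, provided you express each treated count relative to that genotype's own vehicle control.

Support for this pattern is limited, and other labs have had mixed outcomes, so treat the comparison with and without IL-3 as your own test of it. Check the direction again before applying it to other alleles, primary cells or animals.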